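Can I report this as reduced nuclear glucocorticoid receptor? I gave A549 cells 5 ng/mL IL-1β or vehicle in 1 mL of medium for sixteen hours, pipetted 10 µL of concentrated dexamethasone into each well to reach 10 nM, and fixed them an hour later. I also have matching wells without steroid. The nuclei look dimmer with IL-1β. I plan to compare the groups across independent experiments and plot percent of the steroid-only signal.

Yes, your planned comparison is the right one. Trouble arises in this assay when the overnight medium is replaced with medium containing only steroid. Inhibition appears to need both earlier IL-1β exposure and continued signaling, so that replacement can hide it. You added a small volume to the existing medium, which left the cytokine on the cells throughout the steroid hour.

Go ahead and average nuclear intensity for each condition within each experiment. Plot 100 × (IL-1β plus steroid) / (steroid only). For inference, use a paired comparison of the experiment means, such as a paired t test on their logarithms, and give the ratio with its confidence interval. Your wells without steroid show whether dexamethasone drove accumulation in the first place. Something around 70% of the steroid-only signal would be plausible, although that guide comes from one cell line and your own estimate takes priority.

If the interval supports a decrease, report that IL-1β present before and during the challenge reduced nuclear receptor. You need no extra arms for that claim.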